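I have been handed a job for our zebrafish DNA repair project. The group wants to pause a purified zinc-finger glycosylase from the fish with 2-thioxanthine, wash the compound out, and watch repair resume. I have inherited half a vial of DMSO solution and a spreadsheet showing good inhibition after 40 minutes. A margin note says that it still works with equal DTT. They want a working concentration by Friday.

If I simply picked a concentration, I could be handing over a pause reagent that wrecks the enzyme. In DMSO, 2-thioxanthine can turn into a disulfide that oxidises zinc fingers. The margin note does not reassure me, since equal DTT might only halve the rate, and most of the damage could still be done by 40 minutes.

So the vial goes for LC-MS, and I will make a fresh DMSO-free solution to compare. If only the old material inhibits, I will suspect the disulfide.

Then I need to watch the zinc. I will mix 5 µM protein with 100 µM PAR indicator, leave out EDTA, and read 500 nm for an hour against zinc standards and blanks lacking protein or compound. Exponential fits will give me rates for compound alone, with equal DTT, and with a fivefold excess of TCEP.

This chemistry is established for only a few enzymes, so I must see whether ours loses zinc and activity together. I will promise a washout only if dilution revives it and its non-reducing mass stays unchanged.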